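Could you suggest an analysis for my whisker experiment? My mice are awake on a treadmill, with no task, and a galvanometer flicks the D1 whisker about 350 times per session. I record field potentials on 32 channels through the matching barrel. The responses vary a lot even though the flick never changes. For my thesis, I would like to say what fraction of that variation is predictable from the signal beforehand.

Most people would use onset voltage and the ratio of 1–5 Hz to 1–50 Hz power, then add channels. That band comes from anesthesia and can forfeit roughly a third of the predictable variance in awake mice. Extra channels are unlikely to help.

Keep one layer 4 channel and both predictors, but tune the numerator per session. Using two prestimulus seconds, try several lower edges from 1 Hz and upper edges from 5 through at least 40 Hz. Choose by cross-validation within 70% of trials, then report the band and its variance explained on the untouched 30%.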